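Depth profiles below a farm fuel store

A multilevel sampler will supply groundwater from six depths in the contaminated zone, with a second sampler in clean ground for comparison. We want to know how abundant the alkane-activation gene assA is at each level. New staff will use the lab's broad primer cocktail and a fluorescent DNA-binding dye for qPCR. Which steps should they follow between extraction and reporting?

One band can contain many different sequences, and a matching Sanger trace hides those that are individually rare. All of them contribute fluorescence, so passing those two checks does not validate an assA count.

1. Run the qPCR with standards and blanks, and keep the product, because it is the material that was counted.
2. Ligate product from a high-count depth and the clean sampler directly into a cloning vector. Reamplifying first could distort its composition.
3. Sequence about 20 inserts per sample. Check DNA and protein matches in a general database, including their annotations, since other genes also give strong hits.
4. Score each insert as assA, unrelated or unmatched. Use shares of inserts, because shares of sequence types ignore abundance.
5. Use the clean sampler for background comparison only, as real assA may occur there.
6. If many inserts are unrelated, inflation is probable. Try revised primers, retesting specificity and coverage.
7. Release the profile as measured once most inserts are assA and no extra bands appear. Before then, report possibly inflated apparent copies, and make no claim that they are conservative.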